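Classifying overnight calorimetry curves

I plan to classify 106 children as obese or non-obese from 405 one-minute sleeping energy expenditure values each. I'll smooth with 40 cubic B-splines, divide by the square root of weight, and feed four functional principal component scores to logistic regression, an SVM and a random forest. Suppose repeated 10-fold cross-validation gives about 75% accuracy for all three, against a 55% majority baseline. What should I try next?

I'll trace what reaches the classifier. Gas exchange becomes minute values, and 40 splines leave roughly ten-minute resolution. That sheds mostly measurement noise while keeping sleep cycles of an hour or so.

Dividing by the square root of weight then removes some body-size information, but only cancels it if expenditure really scales that way in these children. Any remainder shifts the whole curve and probably lands in the first component. Since obesity is tied to weight, even a modest remainder could contribute to the accuracy.

Could four scores leave useful information behind? Components rank variance, so it's possible. But the discarded ones would need a consistent group difference, and they probably hold mostly individually timed arousals and sleep cycles. I'd expect level and broad overnight trend to survive, with little gained from adding more.

Three different classifiers agreeing suggests that about 75% is what these features offer, so I wouldn't try a fourth. I'd next run logistic regression on each child's mean normalized expenditure alone, using the same folds, and check the weight exponent within groups, allowing for age and sex. If the mean also gives about 75%, the signal is overall level. If the four scores clearly beat it, curve shape contributes.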